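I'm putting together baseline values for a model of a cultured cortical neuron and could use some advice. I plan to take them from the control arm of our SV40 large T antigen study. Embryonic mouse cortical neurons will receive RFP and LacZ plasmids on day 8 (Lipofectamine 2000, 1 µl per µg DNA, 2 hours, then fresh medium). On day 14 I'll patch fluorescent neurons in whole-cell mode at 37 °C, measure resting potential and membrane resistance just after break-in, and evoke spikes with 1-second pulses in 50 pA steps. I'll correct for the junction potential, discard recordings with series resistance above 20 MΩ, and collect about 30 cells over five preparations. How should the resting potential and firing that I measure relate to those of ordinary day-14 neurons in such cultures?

My first question is whether the lipid could leave these neurons leaky or unable to fire properly. Cationic lipid can injure neurons, but 1 µl per µg is a modest ratio, and exposure lasts two hours against about 144 hours of recovery. Membrane defects reseal in seconds to minutes, and channels turn over in roughly hours to a few days. Badly injured cells will mostly have died before I could patch them. To shift the baseline, damage would have to persist through all that in healthy-looking survivors, which seems unlikely. RFP and beta-galactosidase add no conductance and are usually well tolerated.

Next I compare the recording with the cell. With a rough input resistance of 200 MΩ, a 5 GΩ seal adds about 4% to the conductance and depolarizes the cell by 2 to 3 mV. Dialysis develops over minutes, so readings just after break-in largely precede it. A 20 MΩ series resistance produces 4 mV of error at 200 pA, which bridge balance removes. Each 50 pA step moves the voltage by roughly 10 mV, so I would get rheobase only to within one step. These limits apply equally to untransfected neurons.

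I therefore expect your controls to match ordinary day-14 neurons recorded the same way, within normal cell-to-cell scatter. Roughly, that means corrected resting potentials of −60 to −75 mV, overshooting spikes, and repetitive firing that increases with current, often with adaptation. They are reasonable baseline values for your model.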